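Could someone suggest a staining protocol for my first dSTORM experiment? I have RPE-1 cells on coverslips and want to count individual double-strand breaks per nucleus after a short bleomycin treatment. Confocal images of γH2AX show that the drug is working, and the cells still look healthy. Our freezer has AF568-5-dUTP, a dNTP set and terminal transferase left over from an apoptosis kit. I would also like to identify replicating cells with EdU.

Best answer: Most people would start with an apoptosis recipe, incubating for an hour with plenty of natural dNTPs as spacers. A dying nucleus has so many ends that labelling a fraction is enough. You need to see each break, and terminal transferase (TdT) apparently takes up natural nucleotides so much faster than AF568-dUTP that some ends receive no dye at all. The essential changes are to put the dye in excess and give it far longer.

1. After the drug treatment and EdU pulse, pre-extract, fix and wash the cells.
2. Make about 100 µL of mix per coverslip, with TdT reaction buffer, **50 µM AF568-5-dUTP, 10 µM total natural dNTPs** and about 4 µL of kit enzyme.
3. Leave it for **12 hours at 37 °C** in the dark, in a chamber humid enough to prevent drying.
4. Give three PBS washes, then block for 30 minutes.
5. Only then do the EdU click reaction and any antibody staining.

These amounts rest on qualitative optimization in a single lab, and nobody knows what fraction of breaks they detect. Reading 10 µM as the total is a starting choice, and whether zero dNTPs would be better is unsettled. Try several dNTP levels and times on coverslips given the same bleomycin dose. Pick conditions where background-subtracted cluster numbers stop climbing and a no-TdT coverslip stays nearly empty. Brightness is secondary.

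TdT also labels other free 3′ ends, so expect some signal at replication sites even without drug. To test specificity, co-stain for Ku or MRE11. Overlap should rise after a break inducer (200 ng/mL neocarzinostatin, one hour) but not after fork stalling (1 mM hydroxyurea, four hours).

Crowded nuclei produce accidental overlaps, so randomly reposition one channel's clusters within each nucleus about 20 times. Divide observed overlaps by the randomized mean, which makes 1 the chance level, and compare that ratio with untreated cells.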